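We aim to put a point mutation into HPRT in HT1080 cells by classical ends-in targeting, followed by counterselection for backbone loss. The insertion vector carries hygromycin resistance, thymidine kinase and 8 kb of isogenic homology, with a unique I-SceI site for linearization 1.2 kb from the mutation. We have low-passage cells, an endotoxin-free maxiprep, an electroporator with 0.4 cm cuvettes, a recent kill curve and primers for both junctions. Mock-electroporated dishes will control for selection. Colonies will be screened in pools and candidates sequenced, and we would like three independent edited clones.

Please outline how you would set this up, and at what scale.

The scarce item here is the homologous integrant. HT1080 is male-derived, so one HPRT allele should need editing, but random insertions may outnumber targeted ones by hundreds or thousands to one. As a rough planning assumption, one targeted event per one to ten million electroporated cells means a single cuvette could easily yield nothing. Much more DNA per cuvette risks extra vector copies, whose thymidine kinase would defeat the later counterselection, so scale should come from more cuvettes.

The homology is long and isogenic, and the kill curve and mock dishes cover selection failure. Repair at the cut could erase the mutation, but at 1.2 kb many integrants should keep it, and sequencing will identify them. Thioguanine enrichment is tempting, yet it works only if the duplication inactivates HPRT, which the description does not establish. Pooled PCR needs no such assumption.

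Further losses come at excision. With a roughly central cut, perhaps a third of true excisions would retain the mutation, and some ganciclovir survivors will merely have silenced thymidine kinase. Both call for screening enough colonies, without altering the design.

One choice remains unexamined, and every cuvette would share it. In what form should the DNA enter the cells? It could go in linear, or as a circle that co-delivered I-SceI opens afterwards. Linearizing first sounds harmless, and only limited experimental evidence says otherwise. In electroporated fibrosarcoma cells it tends to cut colony yield to about a third and risks giving no targeted clones at all. The cause is unproven, and other cells may behave differently.

My plan is to deliver 10 µg of circular donor with about 13 µg of plasmid expressing nuclear I-SceI in 0.8 mL. Check it first against a cuvette of pre-cut donor topped up with empty vector, plating about 500 cells from each without drug to correct for survival. At roughly one resistant colony per thousand viable cells, twenty million viable cells should supply 20,000 colonies for pooled PCR. Carry about six independent integrants with both junctions and the mutation into sparse ganciclovir selection, and keep three resequenced, backbone-free clones.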